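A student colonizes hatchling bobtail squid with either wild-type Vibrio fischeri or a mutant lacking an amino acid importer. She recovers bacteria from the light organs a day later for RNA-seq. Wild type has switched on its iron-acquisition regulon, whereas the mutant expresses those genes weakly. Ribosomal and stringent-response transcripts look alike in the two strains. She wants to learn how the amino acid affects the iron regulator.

**Do the normal ribosomal and stringent-response transcripts show that the defect is specific?**

No. RNA-seq reports relative abundance and does not measure synthesis. A quiescent mutant can keep those proportions while missing everything that wild type switches on.

**What should she do first?**

She should give both strains a fluorescent reporter with an unrelated inducer, such as anhydrotetracycline, and verify it in culture. She then induces one group of squid soon after colonization and another at one day, each with vehicle controls to set the positive threshold. For each animal, she divides positive bacteria by all bacteria, counted with an independent label, and compares with time-matched wild type. Parallel viable counts are needed because dead cells also stay dark.

**How should she read the outcome?**

An early response shows that delivery and reporter work. Its later loss in viable mutants indicates quiescence, while its persistence justifies studying specific regulation or local conditions. If wild type stays dark, the test is uninformative. The precedent is one species in cultured macrophages, so quiescence in squid is only a possibility until tested.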